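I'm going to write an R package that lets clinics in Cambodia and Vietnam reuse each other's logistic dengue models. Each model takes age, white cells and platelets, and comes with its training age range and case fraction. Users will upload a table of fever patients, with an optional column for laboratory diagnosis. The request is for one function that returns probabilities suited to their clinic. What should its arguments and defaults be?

The default for local prevalence matters most. I could fill it in by expectation-maximisation, but for these transfers that typically runs high by about a fifth of the true value, sometimes far more. The mean prediction has little overall bias, yet any one user could get a badly wrong figure. So I'll require confirmed diagnoses for adjustment, and otherwise return the raw scores marked as uncalibrated.

With confirmed prevalence π, training prevalence t and prediction p, the core is `plogis(qlogis(p) + qlogis(pi_local) - qlogis(t))`. When π covers everyone being scored, I can expect better fit roughly seven times in ten. That benefit isn't established for small samples, so the help page will offer consecutive testing, regardless of score, as the first thing to try when full testing is impossible.

The function will flag ages outside the training range and ask for at least 100 consecutive diagnosed patients. It will plot calibration and compare cross-validated deviance (−2 × log-likelihood), recomputing π without each held-out fold. I'll have it return adjusted probabilities only when deviance falls.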